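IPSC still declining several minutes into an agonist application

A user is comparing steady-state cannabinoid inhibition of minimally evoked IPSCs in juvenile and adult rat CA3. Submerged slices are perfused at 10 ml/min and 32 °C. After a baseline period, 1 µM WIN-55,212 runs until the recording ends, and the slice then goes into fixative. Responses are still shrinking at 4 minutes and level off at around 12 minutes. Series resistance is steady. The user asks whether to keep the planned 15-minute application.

**Assessment:** Keep the 15-minute application. A gradual onset is expected as a lipophilic drug equilibrates with the tissue.

Long WIN exposures cause trouble when the same input must return to baseline for a test of another modulator. The drug then washes out poorly, and an antagonist would leave the receptors occupied. For that purpose, 1 µM for 2 minutes under fast, warm perfusion can identify a sensitive input and reverse after about 5 minutes of washing, although the evidence is sparse and recovery needs checking locally.

Here the slice goes straight from WIN into fixative, so there is no later response for retained drug to distort. The quantity wanted is also the plateau itself, which a short exposure would probably underestimate.

**Procedure:**

1. Start each recording in a fresh slice, with ionotropic glutamate receptors blocked.
2. Evoke a response every 10 seconds and obtain at least 5 minutes of stable control data.
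3. Apply WIN for the full 15 minutes. Use the same flow, temperature and slice thickness at both ages.
4. Confirm that consecutive averages near the end show no continuing trend. If they are still falling, extend the application.
5. Average the final 3 minutes, with failures included. Calculate percentage inhibition as 100 × (1 − mean in WIN / control mean).
6. Monitor series resistance throughout, and exclude cells that exceed your preset limit for change.
7. Interleave vehicle recordings of equal duration to estimate how much of the decline is rundown.
8. Fix the slice as planned. Clean the chamber and clean or replace the tubing, because WIN can stick to surfaces and reach the next preparation.
9. Compare the age groups, accounting for cells that came from the same animal. Report the proportion of responsive inputs separately from the depth of their inhibition, since either could change with age.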